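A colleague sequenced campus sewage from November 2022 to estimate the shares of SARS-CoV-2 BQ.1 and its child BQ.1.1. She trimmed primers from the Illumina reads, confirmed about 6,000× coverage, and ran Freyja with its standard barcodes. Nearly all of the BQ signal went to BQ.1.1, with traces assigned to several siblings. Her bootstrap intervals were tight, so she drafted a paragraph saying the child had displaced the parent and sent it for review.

Refit the reads against individual genomes (haplotypes) before claiming displacement. Run WEPP with the reads, primer positions, reference and full mutation-annotated tree covering that autumn. Then sum the fitted haplotypes into BQ.1.1 and remaining BQ.1, including aliased descendants, and pool the groups if indistinguishable haplotypes span them.

One barcode per lineage ignores the extra mutations that circulating genomes carry and sometimes share with neighbors. That mismatch can hide a parent and invent minor siblings. Her coverage and bootstraps address sampling noise, so both could look excellent while the split is wrong.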